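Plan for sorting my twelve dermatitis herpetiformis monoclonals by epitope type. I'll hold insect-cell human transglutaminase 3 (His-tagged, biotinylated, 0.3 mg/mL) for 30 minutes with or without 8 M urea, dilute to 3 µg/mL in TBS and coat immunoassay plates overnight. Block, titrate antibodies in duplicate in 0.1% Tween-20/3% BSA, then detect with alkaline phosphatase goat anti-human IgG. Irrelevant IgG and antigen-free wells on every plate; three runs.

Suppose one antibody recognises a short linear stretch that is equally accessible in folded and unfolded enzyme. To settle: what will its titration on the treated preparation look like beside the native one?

Let's follow the treated enzyme onto the plate. Going from 0.3 mg/mL to 3 µg/mL is a hundredfold dilution, so we coat in about 80 mM urea. Could that impair adsorption or harm the antibody? We would need something nearer molar concentrations, and the residue is washed away before the antibody arrives.

Next, the enzyme might partly refold on dilution, while the native preparation might partly unfold on plastic. That could blur the classification of a conformational antibody. Here, though, our linear stretch is equally accessible in either state, so changing the folded fraction leaves binding unchanged.

Finally, do we coat equal amounts? Unfolded protein can aggregate or adsorb differently, and a large loss would lower the plateau. But we are diluting to a low protein concentration, which limits aggregation, and giving the same input all night to adsorb. A modest difference in signal height is much likelier than anything resembling loss of the epitope.

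We therefore expect the treated and native titrations to lie nearly on top of each other, with similar half-maximal concentrations and similar plateaus, both well above the controls. We would score this antibody as urea-resistant, consistent with its linear epitope.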